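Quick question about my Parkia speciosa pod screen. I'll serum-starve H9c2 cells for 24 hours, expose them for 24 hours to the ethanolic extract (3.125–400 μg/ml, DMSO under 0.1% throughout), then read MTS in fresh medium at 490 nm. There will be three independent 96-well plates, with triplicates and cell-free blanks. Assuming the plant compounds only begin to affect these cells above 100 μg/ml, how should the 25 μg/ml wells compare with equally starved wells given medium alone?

Your final number is the formazan formed in each well, so it helps to trace what reaches the cells and what is still there when the MTS goes in. The extract first enters the medium along with DMSO, which your medium-only wells lack. Solvent toxicity could therefore be mistaken for an extract effect, and starved cells may be somewhat less tolerant. However, DMSO generally needs to reach roughly 0.5–1% or more to depress this readout appreciably in a day, and you are below 0.1% throughout. If you dilute serially in medium from the top dose, the 25 μg/ml wells contain less than about 0.006%. Either way, the solvent is unlikely to register.

During exposure, the plant compounds can stay dissolved, enter cells or stick to plastic. Without serum, more remains unbound, but 25 μg/ml is still fourfold below the threshold you have assumed for these cells. Starvation itself affects both groups equally.

At the assay step, pod polyphenols could reduce MTS directly or add colour at 490 nm, making viability look too high. Changing to fresh medium discards nearly all of that material. If roughly 5% of the liquid stayed behind, it would leave only about 1 μg/ml of crude extract, which should contribute little beside a living monolayer. Cell-free blanks taken through the same exposure and medium change would capture that residue and anything on the plastic, and the cell-bound amount should be small at this dose. The cells then produce a soluble formazan that is read in place, so there is no further removal step in which to lose it.

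After blank subtraction, the 25 μg/ml wells should read essentially the same as the equally starved medium-only wells. Expect about 100% of control, within ordinary scatter of roughly 10%.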